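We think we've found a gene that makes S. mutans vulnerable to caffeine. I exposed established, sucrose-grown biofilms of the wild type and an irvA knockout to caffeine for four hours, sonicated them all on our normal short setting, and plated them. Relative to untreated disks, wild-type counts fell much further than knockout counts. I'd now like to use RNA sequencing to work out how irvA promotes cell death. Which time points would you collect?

Hold off on sequencing until you have recounted with sonication strong enough for the caffeine-treated wild type. Caffeine can toughen biofilms through irvA, seemingly by inducing a lectin that attaches cells to glucan. The knockout still falls apart normally. Your short setting could therefore leave living wild-type cells bundled into single colony-forming units, producing your pattern without any extra death.

Take all four combinations of strain and treatment through 4, 8, 12 and 16 chilled, ten-second cycles. In at least three transmitted-light fields each, measure the proportion of cell area in objects larger than pairs, remembering that thick clumps are underweighted. Pick the shortest program that breaks up the most cohesive group and apply it to all four. Check that clumping is uniformly low and that untreated cells keep their viability.

Then recalculate treated CFU divided by untreated CFU for each strain. My explanation is an inference until you do this. If the gap closes, you were measuring cohesion. If it persists, you have a survival difference worth sequencing.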